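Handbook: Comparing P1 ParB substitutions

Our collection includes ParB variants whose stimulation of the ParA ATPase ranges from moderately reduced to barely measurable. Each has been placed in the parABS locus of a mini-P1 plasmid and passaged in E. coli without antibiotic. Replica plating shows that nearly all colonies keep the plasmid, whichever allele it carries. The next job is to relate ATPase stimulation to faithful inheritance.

Most people would first plot these retention values against activity and conclude that stimulation hardly matters. However, partition genes expressed beside their centromere can conceal substantial defects, even under a constitutive promoter. In mini-F, supplying the proteins from another plasmid can turn a barely visible effect into one of hundreds of times. The evidence covers only a few alleles of that system, so test whether P1 behaves similarly.

1. Build a mini-P1 with parS but no parA, parB or killing system. Separating the genes from the site is the essential change, and killing would conceal losses.
2. Clone each complete parAB operon into a compatible low-copy vector, such as pSC101, so both proteins come from elsewhere.
3. Run wild type and empty vector first to establish the assay window. Adjust expression until wild type fully stabilizes the test plasmid, because merely matching native levels may compress the differences.
4. Grow cultures selecting only for the supply vector, leaving the test plasmid free to be lost. Sample unstable alleles early, before carriers become scarce.
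5. Put all cultures on a per-generation scale with L = 1 − (Fₙ/F₀)^(1/n), where F is the fraction carrying the test plasmid and n counts generations.
6. Report L(mutant)/L(wild type), with the empty-vector rate as the ceiling. Plot loss against wild-type activity divided by mutant activity to see whether they track.
7. Exclude other causes by confirming similar protein levels and copy numbers, and intact DNA binding, ParA binding and self-association. Fewer, brighter plasmid foci at unchanged copy number independently indicate clustering.
8. Report the native-locus results too. They show what the natural system tolerates, while the two-plasmid results rank alleles under sensitized conditions and do not estimate natural loss. Neither establishes a minimum activity in cells.

This assay bypasses autoregulation defects and adds little for alleles that are already very unstable.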